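How can an accurate measurement miss a strong response? Consider bacteria stained in a culture well. They form a ring at the surface and a film on the bottom, and oxygen-free respiration may thicken mainly the film. If the ring is heavy, dissolving all the stain together gives a total that hardly moves.

Or consider mice choosing left or right. When engaged, they tend to change sides after a mistake. When disengaged, they stick to one side and make many mistakes. Analysing every trial together can erase or reverse the switching. Both summaries blend parts that behave differently.

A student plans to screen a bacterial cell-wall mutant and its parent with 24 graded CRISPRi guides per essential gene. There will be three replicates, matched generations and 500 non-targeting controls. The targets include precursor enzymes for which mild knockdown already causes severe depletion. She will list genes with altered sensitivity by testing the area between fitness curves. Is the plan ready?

Area is also a blend, taken across guide strengths. For the precursor enzymes, the weakest guides correspond to the bottom film or the engaged trials, since only there can the strains differ. Elsewhere both curves lie on the fitness floor. That stretch dilutes the difference without opposing it, so expect a loss of signal and not the reversal seen in mice. Sensitive genes that become more sensitive could be reported as unaffected.

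The cultures can stay as planned, but the analysis needs a second score. For every gene, she should subtract the parent's fitted fitness at zero predicted strength from the mutant's. The fits must allow depletion at zero, because the weakest guides can still repress. She should obtain 95% intervals for both scores and report the union of candidates whose intervals exclude zero, never requiring a weak-end hit to pass an area cutoff.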